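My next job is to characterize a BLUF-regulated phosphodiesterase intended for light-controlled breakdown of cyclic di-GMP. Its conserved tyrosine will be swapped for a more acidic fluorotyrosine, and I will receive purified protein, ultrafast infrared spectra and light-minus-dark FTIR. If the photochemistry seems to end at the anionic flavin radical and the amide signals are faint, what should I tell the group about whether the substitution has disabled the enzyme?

It would be tempting to say that two methods agree it is dead, but neither measures hydrolysis. I know that a purified BLUF cyclase, OaPAC, can give this picture with an acidic analogue and still be about as efficient as wild type in continuous light. My output domain is different, so that is a risk to check here. I can't borrow OaPAC's acidity limit either.

What I need most is a rate. This reaction releases no pyrophosphate, so I'll follow substrate loss and product formation by HPLC. I'll take time points at saturating cyclic di-GMP for variant, wild type and buffer alone, with one set shielded and one under sustained blue light.

Absorption spectra with the lamp off and on are easy to add. A small flavin red shift would hint that the protein works, although I can't assume that shift and activity go together in this enzyme.

If light speeds hydrolysis, I'll report photoactivity. Equal rates above background will mean constitutive activity. If only wild type responds and the variant matches buffer, I'll report it as inactive to our detection limit under these conditions.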